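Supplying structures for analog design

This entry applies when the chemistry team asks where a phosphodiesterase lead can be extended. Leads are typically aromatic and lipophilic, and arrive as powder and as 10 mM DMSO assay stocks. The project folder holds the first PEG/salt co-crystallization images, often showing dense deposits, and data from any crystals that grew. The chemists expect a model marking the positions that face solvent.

A rushed model may place the lead in an empty pocket and misdirect synthesis. Compounds that dissolve in DMSO can precipitate in the drop, blocking growth or leaving crystals of protein alone.

1. Inspect any available omit map. If the lead is clearly bound, keep DMSO, since nothing needs fixing.
2. Where deposits prevail, prepare 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (v/v) and 5 mM Tris-HCl pH 8.0. Change solvent before cutting the dose, because less ligand can mean lower occupancy.
3. Dissolve the powder to 10 mM. The microliters needed per milligram equal 100,000 divided by molecular weight.
4. Add 0.2 µl to 1 µl enzyme plus 1 µl reservoir. This supplies about 0.9 mM lead, probably held partly in micelles.
5. Run both solvents with enzyme-free and lead-free controls, because the formulation is not broadly validated. Deposits in the former indicate insoluble lead, and in the latter, poor enzyme tolerance.
6. Mark extension sites only after omit density defines the pose, since crystals alone do not prove binding.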